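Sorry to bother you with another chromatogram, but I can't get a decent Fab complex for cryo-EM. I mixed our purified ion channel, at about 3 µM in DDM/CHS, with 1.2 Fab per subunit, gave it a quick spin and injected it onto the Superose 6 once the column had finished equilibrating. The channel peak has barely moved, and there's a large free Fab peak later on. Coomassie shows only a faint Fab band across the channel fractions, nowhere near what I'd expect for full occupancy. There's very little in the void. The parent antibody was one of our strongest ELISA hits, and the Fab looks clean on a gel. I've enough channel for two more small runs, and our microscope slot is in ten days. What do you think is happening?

My best bet is that the Fab binds weakly and falls off during the run. A strong ELISA can reflect bivalent IgG binding or recognition of partly unfolded protein. I'd consider these causes, in order:

1. The Fab dissociates quickly. Run the channel alone, concentrate it, then add two to three Fabs per subunit in matching detergent buffer, ideally reaching at least 20 µM. Freeze after 30 minutes without another column.

2. The epitope is hidden in the folded channel or by the micelle. Another clone is the best fix, so screen your other hits against solubilized channel now.

3. Binding was incomplete because the incubation was brief or cold, or some Fab is inactive, which a gel won't reveal. Try three Fabs per subunit overnight at 4°C, if the channel tolerates it. Some antibodies bind slowly in the cold, so 30 minutes at room temperature may also help, but check on a small sample that the channel survives warming.

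Before spending either run, capture a few micrograms of channel through its tag. Compare parent IgG with Fab after short cold, short warm and overnight cold incubations, washing quickly in DDM/CHS and including channel-free beads. If only IgG binds, suspect weak or damaged Fab. If neither binds, suspect the epitope. If overnight or warm incubation helps, repeat the column that way. BLI, if available, would show fast dissociation directly.

Judge the next run by its gel, since Superose 6 shifts can be small. Reserve the last aliquot for adding Fab directly before freezing, plus a few channel-only grids.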